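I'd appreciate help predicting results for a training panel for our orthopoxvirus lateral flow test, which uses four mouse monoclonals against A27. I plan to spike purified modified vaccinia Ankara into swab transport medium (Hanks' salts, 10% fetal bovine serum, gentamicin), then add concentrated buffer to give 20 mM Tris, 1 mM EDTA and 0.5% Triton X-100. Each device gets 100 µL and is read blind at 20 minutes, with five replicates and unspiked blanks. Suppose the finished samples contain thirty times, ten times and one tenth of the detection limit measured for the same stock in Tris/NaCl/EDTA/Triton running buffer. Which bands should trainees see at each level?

Trainees should see both test and control bands at thirty times and ten times the detection limit, in all five replicates, with the test band generally stronger at thirty times. At one tenth of the limit, and in the blanks, they should see only the control band. Any device without a control band is invalid.

The main difference from your reference buffer is the serum, which could slightly slow flow or alter binding. To change a call, however, it would have to cost you about tenfold in sensitivity. Ten percent fetal bovine serum contributes only roughly 3–5 mg/mL of protein, largely albumin, comparable to the blocking protein routinely added to immunoassay buffers. It contains little immunoglobulin, so it is unlikely to mask A27 or bridge the mouse antibodies into a false band. Hanks' salts supply approximately physiological ionic strength, gentamicin has no bearing on binding, and the Triton is still there to expose antigen. Your levels sit far enough either side of the limit that a modest shift would leave every reading unchanged.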